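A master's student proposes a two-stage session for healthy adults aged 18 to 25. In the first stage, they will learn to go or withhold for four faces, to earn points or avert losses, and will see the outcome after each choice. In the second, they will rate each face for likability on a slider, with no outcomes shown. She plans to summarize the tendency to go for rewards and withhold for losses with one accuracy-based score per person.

**1. When would one score conceal something important in this type of task?**

It would do so if the go/withhold choices came from alternating blocks with and without feedback, and the size of the tendency mattered. In healthy young adults learning faces, that tendency, known as Pavlovian bias, comes out approximately 40% bigger in the blocks without feedback. Such blocks need their own estimates.

**2. Does her second stage create that problem?**

No. It lacks outcomes, but it produces only likability ratings. These are neither correct nor incorrect, and they never enter an accuracy score. Every choice that does enter the score comes from the first stage and is followed by feedback, so she has only one kind of block to summarize.

**3. What should she calculate?**

She should find each person's percent correct for the four conditions across the whole learning stage. She then subtracts go-to-avert from go-to-earn, subtracts withhold-to-earn from withhold-to-avert, and adds the two differences. This is the standard single score, and she should use it as planned.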